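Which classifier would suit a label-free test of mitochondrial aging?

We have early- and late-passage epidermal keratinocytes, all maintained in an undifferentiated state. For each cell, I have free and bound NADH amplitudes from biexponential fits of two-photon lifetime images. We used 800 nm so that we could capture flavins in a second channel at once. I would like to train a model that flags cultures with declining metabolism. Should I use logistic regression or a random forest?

Either could end up learning keratin content. Undifferentiated keratinocytes have plenty, and its fluorescence shares both NADH's channel and its pixels. With a lifetime around 1.5 ns, it lands in your "bound" feature while the fits look fine. Cross-validation won't expose that.

Give up the shared wavelength and collect the NADH training images at 720–750 nm, with 450–470 nm detection. Keratin intrudes far more once you reach about 780 nm. For flavins, try a separate 900 nm pass, collecting above 510 nm, though that setting still needs validation.

Before training, tune through 725–810 nm on NADH and keratin standards, their mixture, your cultures and a keratin-free line. Choose a wavelength below any keratinocyte-specific rise toward 1.5 ns. Blot early and late passages for keratin, and ideally check whether silencing keratin 5 shortens lifetimes relative to non-targeting siRNA. Those checks can reveal contamination but cannot quantify it.

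Then start with logistic regression on the amplitude-weighted lifetime, (a₁τ₁ + a₂τ₂)/(a₁ + a₂). It retains some keratin signal, so verify flagged cultures by respirometry.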